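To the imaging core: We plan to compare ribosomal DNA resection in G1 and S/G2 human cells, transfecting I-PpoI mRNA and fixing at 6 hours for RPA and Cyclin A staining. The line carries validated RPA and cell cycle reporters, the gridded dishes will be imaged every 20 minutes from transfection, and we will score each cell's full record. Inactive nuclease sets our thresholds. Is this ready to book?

Transfection stress might raise background RPA, but your inactive nuclease control covers that.

I paused instead over the lone fixation, hours after the trigger. When nobody watches the interval, a slow group can draw level with a fast one and leave no trace of having lagged. After I-PpoI transfection, nucleolar RPA is largely confined to S/G2 for 2 hours and appears in G1 from about 4, possibly because cutting continues. A 6-hour slide alone can therefore hide the dependence on stage.

That mistake requires unobserved early hours, and you have none. Your images cover 1 to 2 hours and will show any later G1 signal as a separate rise. The stained dish simply ends a time course that you are already collecting. Book it as written, with the one fixation.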